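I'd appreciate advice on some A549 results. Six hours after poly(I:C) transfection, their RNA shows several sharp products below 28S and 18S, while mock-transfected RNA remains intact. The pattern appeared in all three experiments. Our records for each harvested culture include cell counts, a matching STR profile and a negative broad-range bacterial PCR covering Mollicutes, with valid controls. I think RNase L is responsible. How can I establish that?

Such bands commonly arise when double-stranded RNA activates OAS enzymes, whose products switch on RNase L, which cuts rRNA at preferred sites. Sharp bands can also appear when Mycoplasma alters the normally diffuse degradation in drug-treated cultures, so untested cells need screening before interpretation. Your PCR covered that group of bacteria in the very cultures you harvested. You can go ahead with your hypothesis.

Knock out RNase L with two independent guides and confirm protein loss by immunoblot. Transfect knockout and non-targeting control cells with poly(I:C), include mock transfections, and collect RNA at two, four and six hours. Check that delivery is comparable, since poor uptake would also weaken the bands. Run equal RNA amounts and compare fragment area relative to the combined 28S and 18S areas.

Then restore either wild-type or catalytically inactive RNase L at similar levels, using guide-resistant constructs. If knockout removes the bands and only the active enzyme restores them, you have strong evidence for RNase L cleavage.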